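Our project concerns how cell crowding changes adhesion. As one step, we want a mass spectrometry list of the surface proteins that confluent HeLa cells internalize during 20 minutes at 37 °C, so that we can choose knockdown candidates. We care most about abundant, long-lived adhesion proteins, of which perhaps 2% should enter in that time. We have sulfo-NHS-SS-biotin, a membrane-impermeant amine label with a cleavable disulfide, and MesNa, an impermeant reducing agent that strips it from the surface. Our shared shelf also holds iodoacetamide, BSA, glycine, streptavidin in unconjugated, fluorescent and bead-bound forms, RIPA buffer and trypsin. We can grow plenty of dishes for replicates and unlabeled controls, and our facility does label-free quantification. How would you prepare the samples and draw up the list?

The standard approach is to label cold, warm, strip with MesNa and capture whatever remains biotinylated. It assumes that stripping leaves much less label outside than has moved inside. With only 2% entering, even 98% removal leaves background equal to the signal. At 95% removal, warmed samples would exceed an unwarmed control by only about 1.4-fold, which label-free quantification could easily miss.

Such incomplete stripping seems likely for bulky proteins packed into confluent contacts, although results differ between labs, and some find almost no label left. Unlabeled dishes would not reveal it, and a stripped, unwarmed control would measure it without removing its noise. Degradation matters less for long-lived proteins over 20 minutes, while recycling merely makes the result a measure of net uptake.

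The leftover surface biotin therefore needs to be made uncapturable. Trypsin shaving would detach cells and spare resistant adhesion proteins. Unconjugated streptavidin is more promising, because it cannot enter cold, intact cells and binds almost irreversibly, masking external biotin from the beads. It may miss the tightest contacts, so improvement is likely but complete masking is not assured.

Label confluent dishes on ice, quench with glycine and warm for 20 minutes. Chill, strip with MesNa, wash and quench with iodoacetamide. Then incubate the intact cells on ice with excess unconjugated streptavidin in BSA. Finish this block by washing and filling its spare sites with a little glycine-quenched labeling reagent, so that it cannot seize internalized proteins after lysis. Wash thoroughly, lyse in cold RIPA, capture on streptavidin beads, wash stringently and digest with trypsin.

Process labeled dishes that were never warmed through the identical strip and block, since these measure the background remaining for each protein. About four independent replicates of each condition, alongside the unlabeled dishes, should be a reasonable scale. Load equal cell equivalents and avoid normalizing to total captured signal, which would erase the real difference.

The list should contain surface proteins reproducibly enriched in warmed over unwarmed samples, both stripped and blocked, at a controlled false discovery rate. Choose adhesion candidates by that enrichment rather than by raw intensity.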